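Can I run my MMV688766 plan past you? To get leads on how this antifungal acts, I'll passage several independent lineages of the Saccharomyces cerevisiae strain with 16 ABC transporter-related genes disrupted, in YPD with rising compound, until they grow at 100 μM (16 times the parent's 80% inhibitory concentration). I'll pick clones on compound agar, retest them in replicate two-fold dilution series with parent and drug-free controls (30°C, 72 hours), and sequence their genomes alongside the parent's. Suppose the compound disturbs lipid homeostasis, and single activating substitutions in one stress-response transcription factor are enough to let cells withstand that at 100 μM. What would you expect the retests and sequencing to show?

Let's follow a cell. The compound enters, its lipids are disturbed, and growth slows. A neighbour with an activating substitution in that transcription factor already has its protective genes on, so it keeps dividing and takes over as we raise the dose. During transfers, or drug-free growth before retesting, temporary adaptation fades but the mutation stays, so that cell meets the 72-hour assay still protected.

Could a cell pump its way out instead? It retains other transporters, including major facilitators, but we have removed the main ABC drug pumps. The remainder would have to deliver roughly sixteen-fold protection and compete with a single substitution that we know suffices. An occasional efflux mutant is possible, but they are unlikely to dominate.

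So we expect clones that reproducibly grow at 100 μM, while the parent is 80% inhibited near 6.25 μM. Sequencing should show missense changes in the same transcription factor across independent lineages, probably at several positions, alongside scattered passengers. Your plan is sound. That gene tells us how cells withstand the compound, without necessarily being its binding target, so we would next rebuild an allele in the parent and follow the genes it activates towards the lipid defect.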